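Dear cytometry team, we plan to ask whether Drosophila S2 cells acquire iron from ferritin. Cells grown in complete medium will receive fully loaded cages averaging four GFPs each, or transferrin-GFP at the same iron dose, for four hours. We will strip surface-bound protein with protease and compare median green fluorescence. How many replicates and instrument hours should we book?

Protein stuck outside the cells would be most people's worry, but your stripping step addresses that.

Before counting replicates, consider that you are comparing vehicles of very different capacity by a mark on the vehicle. The larger one looks less active for the same amount delivered, and replication cannot remove that bias.

Your ferritin has roughly a thousandfold less GFP per iron atom than your transferrin, so it could supply just as much iron and still sit at background. The fly prothoracic gland can show no ferritin-GFP while apparently using ferritin iron, perhaps for this reason or because the tag hampers binding. Your cells may do likewise.

Please hold the booking and pilot a rescue assay. Deplete the cells with an iron chelator, wash it out, and verify that they still endocytose. In transferrin-free medium, offer untagged loaded ferritin, iron-free ferritin, equivalent free iron or buffer. Measure something that needs iron, such as aconitase activity, with loaded transferrin as a separate comparison. Recovery with loaded ferritin beyond the empty-cage and free-iron controls would support delivery. Use the variation among independent cultures in that pilot to set your replicate number.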